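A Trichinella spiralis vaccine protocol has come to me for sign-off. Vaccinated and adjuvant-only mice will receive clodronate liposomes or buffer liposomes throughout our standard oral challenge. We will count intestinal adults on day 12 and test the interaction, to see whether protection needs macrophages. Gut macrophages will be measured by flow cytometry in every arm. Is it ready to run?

Most reviewers would ask whether depletion reaches the intestine, but the cytometry will tell us that.

I am less comfortable with using a dose chosen for intact hosts after stripping out cells that respond to tissue damage. An ordinarily tolerable injury may then become lethal, and the experiment loses groups before it measures them.

Trichinella burrows through the intestinal epithelium, so both depleted arms could be exposed. Counting only the mice that coped could make macrophages seem unimportant. In H. polygyrus infection, unvaccinated CCR2 knockouts can die with intestinal bleeding 7–9 days after 200 larvae, while vaccinated knockouts survive and clear them. With clodronate, even vaccinated mice can die. The mechanism is unknown and Trichinella invades differently, so I have grounds only to check.

I will sign after a small pilot of depleted mice that includes unvaccinated, vaccinated and uninfected animals. It needs humane endpoints, close monitoring from challenge onwards, and inspection of casualties for bleeding. If deaths occur, we will sample matched groups before they start. Provided that vaccinated depleted mice survive, our main late comparison will set them against vaccinated undepleted mice, with survival beside the counts.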